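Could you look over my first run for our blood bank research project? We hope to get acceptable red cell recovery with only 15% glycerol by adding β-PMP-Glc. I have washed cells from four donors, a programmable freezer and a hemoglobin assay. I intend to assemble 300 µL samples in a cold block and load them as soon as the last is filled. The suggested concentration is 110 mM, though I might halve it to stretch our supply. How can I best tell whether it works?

Keeping everything cold and loading promptly is the usual habit, but here it can turn the additive against you. Expect 110 mM to cost 10–20 percentage points of integrity relative to glycerol alone if handled that way. Given 5–10 minutes at room temperature, it can gain about as much. Glycerol probably gets into cells readily while the glucoside needs warmth and time, though neither its uptake nor the cause of injury is established.

1. **Fix the exposure first.** Bring cells and solutions to room temperature, mix, and allow 10 minutes before cooling. Stagger the work so every tube gets its intended time.
2. **Verify the window.** It rests on limited evidence, so run 0, 5, 10 and 30 minutes on the bench and on ice. Pair each with identically handled glycerol-only cells from the same donor.
3. **Keep 110 mM as your reference.** Halving it can push recovery below the control, and doubling it may also hurt. Test doses on both sides, and save material by starting with fewer donors.
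4. **Complete the slow ramp.** Seed ice at −5°C, wait five minutes, descend at 1°C/min to −40 or −50°C, then store at −80°C. Transferring sooner favors the control and can hide a benefit. Thaw spare tubes before transfer to see when damage occurs.
5. **Score after a 37°C thaw.** With fractional hematocrit H, percent integrity is 100 × [1 − (1 − H) × supernatant Hb / total Hb]. Select conditions on this value, because neither unfrozen hemolysis nor ice crystal size reliably predicts survival.
6. **Measure methemoglobin.** Free para-methoxyphenol can leave cells intact while oxidizing nearly all their hemoglobin.

Recheck the timing if you scale up. Success in these small tubes does not show that cells will survive deglycerolization or be fit for transfusion.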